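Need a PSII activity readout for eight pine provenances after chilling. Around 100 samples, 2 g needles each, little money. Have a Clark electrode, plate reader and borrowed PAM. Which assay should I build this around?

Build it around dark-adapted Fv/Fm on intact needles with the PAM. It costs almost nothing, takes seconds per reading and avoids thylakoid isolation, where pine resin and phenolics can create differences that look like provenance effects. It measures maximum PSII efficiency, which is the standard readout for chilling stress.

Dark-adapt for 30 minutes, lay needles side by side on tape to fill the measuring area, and keep the probe distance fixed. Use a measuring beam weak enough not to raise Fo and a saturating pulse of about 0.8 seconds at 5,000 µmol photons/m²/s or more. Average three readings per sample, and record Fo and Fm too. Unstressed needles should give about 0.80 to 0.84. Allow two days of instrument time, plus a practice session.

Include unchilled controls for every provenance, randomise the order and treat trees as your replicates. Keep the measuring temperature and time since chilling constant, because recovery begins on warming. Light during chilling also needs to be uniform, since cold in darkness may barely move Fv/Fm. Remeasure after 24 to 48 hours kept moist in dim light at room temperature to separate readily reversible downregulation from lasting impairment.

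If Fv/Fm barely separates the provenances in a pilot, add PSII operating efficiency after about five minutes, or once steady, at 300 to 500 µmol photons/m²/s. It is slower but often more sensitive to mild chilling.

Use the Clark electrode on a dozen contrasting samples only if you need direct evidence of oxygen evolution. If you do, bubble the chamber to zero oxygen with nitrogen before and just after adding each sample, then seal and illuminate. Pine thylakoids can consume oxygen in the light, more so after cold acclimation, so air-saturated buffer can exaggerate the loss of PSII activity. DCPIP reduction at 600 nm in the plate reader is the fallback if you lose the PAM, though both it and the electrode need active thylakoids. Otherwise, save the plate reader for chlorophyll, and freeze spare needles at sampling for that purpose.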